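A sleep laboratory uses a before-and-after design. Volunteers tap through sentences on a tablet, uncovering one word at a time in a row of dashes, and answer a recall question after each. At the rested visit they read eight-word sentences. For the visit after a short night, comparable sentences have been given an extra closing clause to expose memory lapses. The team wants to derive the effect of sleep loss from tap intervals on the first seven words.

Start with what produces a tap interval. The dashes reveal the sentence's extent, so later material can influence earlier taps. Write:

log(RT) = reader + item + s × tired + b × long + noise.

Both predictors change between visits. Even ignoring practice, subtraction therefore gives s + b.

One might assume that b is zero, or positive because there is more to remember. Instead, lengthening can cut times on unchanged words by about a quarter, even with recall on every trial. Thus b ≈ ln(0.75) ≈ −0.29. If tiredness slowed reading by 10%, the observed ratio would be 1.10 × 0.75 ≈ 0.83, an apparent speedup. Every region is vulnerable.

To isolate s, make b cancel by using equal sentence lengths at both visits, and counterbalance visit order. To estimate both terms, randomly assign each volunteer one length for both visits and fit:

log(RT) ~ tired + length * trial + (1 | participant) + (1 | item).

Standardize trial, code short as −0.5 and long as +0.5, and add supported random slopes. The percentage change with length is 100 × (exp(b) − 1). Estimate it yourself, since the quarter comes from nonrandomized evidence and the role of the dashes is untested.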